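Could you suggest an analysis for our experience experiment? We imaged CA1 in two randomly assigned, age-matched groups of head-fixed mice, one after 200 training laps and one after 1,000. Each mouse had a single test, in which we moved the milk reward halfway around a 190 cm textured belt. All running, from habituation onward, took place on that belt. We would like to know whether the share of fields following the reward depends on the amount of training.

Compare the groups directly. Novelty gets confounded with order when the less familiar belt is also the animal's second environment, where goal referencing can dominate even after matched training. Your mice have only ever run on one belt, so no second-belt retest is needed.

Calculate space-referenced, goal-referenced and intermediate fractions for each mouse, then estimate the group difference with mice as replicates. Read it as an effect of training.

If you add another belt later, check for that bias then, since evidence for it is scant and varies between labs.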